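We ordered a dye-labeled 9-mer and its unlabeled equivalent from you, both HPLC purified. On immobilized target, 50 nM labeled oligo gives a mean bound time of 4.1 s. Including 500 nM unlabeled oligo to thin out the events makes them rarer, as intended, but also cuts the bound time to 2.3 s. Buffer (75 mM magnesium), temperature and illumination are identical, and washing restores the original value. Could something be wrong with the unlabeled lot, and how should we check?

The lot is probably fine. Simply blocking empty sites would leave bound times unchanged, but two reversible effects can shorten them.

1. The likeliest is facilitated dissociation, in which unlabeled oligo probably invades a frayed duplex and displaces the probe, with no designed toehold needed. It may also block rebinding too fast to resolve. This doesn't occur with every target and buffer, so check yours. Your numbers imply an extra off-rate of about 0.19 per second. Titrate 0, 125, 250, 500 and 1,000 nM unlabeled oligo and plot inverse bound time against concentration. A straight rise supports displacement, and the intercept estimates the unperturbed off-rate.
2. At 50 nM, successive or overlapping events may be merging, making 4.1 s an overestimate. Run labeled oligo alone at 5 and 10 nM. If the bound time falls toward 2.3 s, use the lower concentration and reduce gap bridging in your analysis. This is the quickest test, so do it first.

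To check the material, add 500 nM of an unrelated, noncomplementary 9-mer, which should have no effect. A single-mismatch version should do much less than the exact match. If the unrelated oligo also shortens events, suspect the stock diluent or a nonspecific effect. Then desalt an aliquot of the unlabeled oligo and retest it. If that removes the effect at the same A260 concentration, send us the lot number and results, and ask for a mass spectrometry check or replacement.

If you only need rarer events, simply lower the labeled concentration, which also reduces background.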